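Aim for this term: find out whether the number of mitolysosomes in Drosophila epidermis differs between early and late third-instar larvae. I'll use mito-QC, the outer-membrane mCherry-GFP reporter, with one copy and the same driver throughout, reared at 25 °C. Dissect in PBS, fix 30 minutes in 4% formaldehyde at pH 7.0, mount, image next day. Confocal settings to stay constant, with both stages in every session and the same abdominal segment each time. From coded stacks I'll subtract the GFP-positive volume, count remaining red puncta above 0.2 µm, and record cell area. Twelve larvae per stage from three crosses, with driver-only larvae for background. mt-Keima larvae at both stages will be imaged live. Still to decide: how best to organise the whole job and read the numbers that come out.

Your reporter starts on the outer membrane, glowing in both colours. After delivery to a lysosome, GFP is quenched and degraded while mCherry persists. Could red puncta arise another way? Aggregates should generally retain both colours and be removed by your mask, and uneven expression changes both channels together. Some reporter could reach lysosomes without a whole mitochondrion, which driver-only larvae would not reveal. However, that route would have to be substantial and stage-dependent to create a false difference. Matrix-targeted mt-Keima tests this independently, so I see little reason to distrust the puncta.

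Next comes fixation, which collapses the lysosomal pH gradient. Degraded GFP cannot recover, and pH 7.0 preserves the green signal of ordinary mitochondria, so you should lose mainly some recent arrivals. Masking and the size cutoff will also drop tiny puncta and those touching mitochondria. These losses should be similar between stages unless crowding changes markedly, and your live imaging checks the fixation step.

Finally, the surviving puncta are assigned to cells that enlarge considerably during third instar. More puncta per cell could simply reflect growth, but recording area lets you separate the two.

The plan is sound as it stands. Stage larvae from short egg collections at controlled density, define late larvae consistently, and process both stages together with the same mountant and delay. Set the thresholds before decoding, average cells within each larva, and compare the twelve larvae per stage with cross as a block. Report puncta per cell, puncta per area and punctum size, since fusion can lower counts. A change in both count measures, matched in direction by mt-Keima, supports a stage difference beyond growth. Describe it as mitolysosome abundance, which reflects both formation and clearance.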